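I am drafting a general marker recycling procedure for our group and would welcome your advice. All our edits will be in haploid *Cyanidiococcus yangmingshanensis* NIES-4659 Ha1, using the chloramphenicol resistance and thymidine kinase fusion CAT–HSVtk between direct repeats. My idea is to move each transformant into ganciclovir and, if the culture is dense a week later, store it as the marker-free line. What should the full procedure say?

A dense culture at one week would be stored as marker-free while still consisting mostly of cells with the marker. In Ha1 carrying CAT–HSVtk, ganciclovir slows growth only a little, even at 2 mg/mL. Write the procedure around 5-fluoro-2′-deoxyuridine (5-FdU), which kills most of those cells and lets wild type live.

1. Make MA medium at pH 2.0 containing 10 µg/mL 5-FdU. Leave out chloramphenicol, because the cells you want have lost their resistance to it.
2. Inoculate the transformant to an OD750 of 0.2 in 1 mL of this medium in a 24-well plate.
3. Incubate at 42 °C in 2% CO₂, without shaking, under continuous light at 30 µmol photons m⁻² s⁻¹.
4. Expect most marker-bearing cells to die within seven days. Tell users to keep the plate however dead it looks, as this is the stage at which a good selection is easily thrown away.
5. Wait until about three weeks for outgrowth. Cells that have removed the marker by recombination between the repeats start as a minority and need time to multiply.
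6. Isolate individual clones, so that each stock comes from a single genotype.
7. Confirm marker loss in each clone by PCR. Primers outside the repeats should give the shorter product predicted for excision, and primers within the cassette should give none. Include the original transformant for comparison. Survival in the drug is not enough evidence by itself.

State at the top that the procedure covers Ha1 with this fusion. The ganciclovir response of other *Cyanidiococcus* strains, or of unfused HSVtk in this alga, is not established. Anyone making such a change should first compare wild type and their marker strain for seven days with no drug and with separate dose series of both drugs.

For the edits you describe, go straight to 5-FdU and store only PCR-confirmed clones.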